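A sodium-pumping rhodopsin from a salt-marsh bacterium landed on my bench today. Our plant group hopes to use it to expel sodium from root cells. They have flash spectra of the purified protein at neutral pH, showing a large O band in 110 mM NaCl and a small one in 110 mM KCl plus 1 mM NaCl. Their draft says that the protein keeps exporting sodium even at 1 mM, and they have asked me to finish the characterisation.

An O band can come from any cation the pump accepts, and a poor substrate can dominate when it is a hundred times more plentiful. In the related pump KR2, about 100 mM potassium gives a small band that 1 mM sodium alone scarcely produces at neutral pH. Root cytoplasm is rich in potassium, so the draft could be describing export of the wrong ion. Results vary between labs, and this is a different protein, so I, and anyone following these notes, must check it directly.

What I need most is the same 1 mM sodium without potassium. I will make up the salt with N-methyl-D-glucamine (NMG), which is too bulky to be pumped, and rerun both original conditions beside it with pH and ionic strength matched. If the band is equally large in NMG, the sodium reading remains plausible. If KCl gives more, I will credit the difference to potassium and see whether it follows a potassium titration at constant sodium.

Next comes actual export. I will voltage-clamp whole cells and supply the three solutions from the intracellular side, putting trafficking signals on both ends of the protein if currents are feeble. From two-exponential fits after light-off, I will get τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), with A denoting each amplitude. A true substrate, short of saturation, should lift the plateau current and bring τ down.

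If O vanishes in NMG, I must not conclude that protons have taken over, since its visibility can shift without transport shifting. I will instead step internal pH from 6 to 9 at low sodium and run a known proton pump in parallel. No change would argue against protons, except at very high affinity.

Finally, I will pair flash-evoked currents with spectra at identical sodium and pH. Each decay component gets weighted by its charge, Aτ, because a low, slow tail can carry much of the total.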